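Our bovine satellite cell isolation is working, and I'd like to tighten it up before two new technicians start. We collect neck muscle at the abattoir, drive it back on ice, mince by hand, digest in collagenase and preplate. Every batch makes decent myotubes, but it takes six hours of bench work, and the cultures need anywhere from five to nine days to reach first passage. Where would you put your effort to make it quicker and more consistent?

I'd put the effort into mechanical mincing for speed and controlled seeding for consistency. With a doubling time of roughly a day, your four-day spread could largely reflect how many viable myogenic cells each flask starts with.

Replace hand mincing with an autoclavable meat grinder with a 3 to 4 mm plate, after trimming off fat and fascia. Use a fixed tissue mass and enzyme volume, such as 5 ml per gram, and digest in a shaking incubator at 37°C for a fixed time. Keep your current collagenase strength, but specify it in activity units and reserve one lot. Ground tissue may digest faster, so check it at 30, 45 and 60 minutes initially. Choose the shortest adequate time, because digestion activates the stress kinases p38 and JNK, which can reduce survival after plating. Inhibiting them throughout isolation (10 µM SB202190 plus 2.5 µM SP600125) helps mouse cells but is unproven in cattle, so I'd only try it, against a DMSO control, if well-seeded batches still lag.

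Next, seed by viable nucleated cell count. Red cells and fibre debris make trypan blue unreliable here, so use ammonium chloride lysis and count with acridine orange and propidium iodide. Take your starting density from a batch that grows quickly. Fix the preplating time, vessel and coating, and define first passage with a photograph of about 70% confluence so everyone makes the same call. Reserve a serum lot too, and add 5 ng/ml FGF2 if you don't already.

Some variation will come from the animals. Ask for the same muscle and age class, and log time from slaughter to digestion, yield per gram and the CD56-positive or Pax7-positive fraction. Slow batches with low yields point to tissue or digestion, while normal yields with few myogenic cells point to trimming or preplating. I'd only add sorting if purity proves limiting.

If your experiments allow frozen cells, the biggest saving is to isolate less often. Make larger batches and bank them at first passage in 10% DMSO, testing one vial per animal for growth and fusion.

Compare old and new methods on split tissue from three animals before writing the protocol, then have each technician process a shared sample alongside you.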